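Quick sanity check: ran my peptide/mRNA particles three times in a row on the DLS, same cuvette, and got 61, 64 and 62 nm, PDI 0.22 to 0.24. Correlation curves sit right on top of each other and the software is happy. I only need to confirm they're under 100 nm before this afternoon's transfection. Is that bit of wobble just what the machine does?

Yes, that's normal DLS repeatability. Your readings average about 62 nm and differ by only 3 nm, with no steady upward drift, and the overlapping correlation curves support a stable sample. A PDI of 0.22 to 0.24 indicates a moderately broad distribution, which is common for peptide/mRNA particles.

The average size is comfortably under 100 nm, so there's no need to rerun it. Note it as 62 nm, PDI about 0.23, along with the time since mixing for comparison with future batches, and go ahead with the transfection.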